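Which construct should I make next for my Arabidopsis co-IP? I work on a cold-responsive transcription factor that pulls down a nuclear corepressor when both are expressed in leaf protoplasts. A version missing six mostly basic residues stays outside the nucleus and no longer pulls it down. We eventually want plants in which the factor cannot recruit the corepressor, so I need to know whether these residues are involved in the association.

Most people would fuse a viral nuclear localization signal (NLS) to the deletion, recover the co-IP, and decide that the six residues only handle import. That could make you discard the very site you want. The added NLS is also a short basic motif and may take over the original's part in binding. Moving it to a distant terminus does not exclude this. Nor does replacing all six residues with alanines help, since you would again have to restore import. With rescue alone, report the binding role as unresolved.

Work inside the native motif instead.

1. Line it up with the four-residue core of the classical monopartite NLS. The first, second and fourth residues are the basic ones importin needs, while the third can vary. For a bipartite or nonclassical signal, you must first establish which positions import can spare.
2. Make two single mutants at the third position, one to alanine and one milder. If a nuclear paralog binds your corepressor poorly, use the third residue from its NLS. Add no extra signal.
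3. Confirm by microscopy that each mutant is nuclear in protoplasts, then run its co-IP beside wild type and the deletion. This is the decisive comparison. Lost association in a nuclear mutant points to a role beyond import. Normal association shows only that this position accepts those changes, as the basic residues might still serve both functions.
4. If you have that paralog, rebuild its NLS to match your motif, check that localization is unchanged, and look for increased association. Try every candidate site, because an adjacent folded domain may hide one. A gain is supportive, but failure tells you little.

The evidence for this caution is narrow, and mimicry by the added NLS is only a proposed explanation. Flanking sequence may matter too, and protoplast co-IPs establish neither direct contact nor importance in whole plants.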